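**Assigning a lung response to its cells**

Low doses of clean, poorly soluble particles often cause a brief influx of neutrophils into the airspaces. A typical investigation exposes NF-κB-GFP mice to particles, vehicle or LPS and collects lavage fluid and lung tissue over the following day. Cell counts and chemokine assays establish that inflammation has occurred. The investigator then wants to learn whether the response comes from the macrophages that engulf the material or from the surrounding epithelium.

The deciding measurement is gene induction in separated populations. Reporter immunostaining may reveal nothing in any cell under these conditions, although LPS-treated tissue stains heavily. Limited sensitivity is the presumed cause. The evidence is narrow, so compare staining with transcripts in your own line, and never exclude a population because it lacks GFP.

First locate the transcriptional peak in whole lung, beginning near 12 hours for carbon. Collect macrophages at 3 and 6 hours as well. Purify them from lavage by sorting or two hours of adherence, because neutrophils contribute misleading Tnf and Il1b. Obtain type II cells by dispase digestion followed by leukocyte and fibroblast depletion, and confirm their purity.

Use qPCR to measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz in at least four independent preparations. Subtract the mean Ct of Actb and Hprt to obtain ΔCt, then subtract the matching vehicle ΔCt to obtain ΔΔCt. Induction equals 2^(−ΔΔCt).

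A reproducible rise in several targets defines a responder. Particle uptake and high resting expression do not. Type I cells are mostly lost during isolation and remain unassessed.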